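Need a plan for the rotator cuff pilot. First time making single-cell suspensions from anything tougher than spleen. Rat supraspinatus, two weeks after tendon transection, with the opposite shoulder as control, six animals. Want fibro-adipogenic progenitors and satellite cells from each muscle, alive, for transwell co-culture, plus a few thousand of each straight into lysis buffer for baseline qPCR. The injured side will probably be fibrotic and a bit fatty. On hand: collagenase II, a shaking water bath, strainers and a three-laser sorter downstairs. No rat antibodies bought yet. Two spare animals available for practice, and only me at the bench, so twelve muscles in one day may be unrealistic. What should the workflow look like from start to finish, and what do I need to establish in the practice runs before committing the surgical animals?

Stagger surgeries so you process two rats daily, each at day 14.

1. Weigh and mince each muscle. Shake in collagenase II (800 U/ml, 37°C) with dispase (1 U/ml), which you'll need to buy.
2. Try 40 minutes, moving released cells to ice halfway, then triturate and filter at 40 µm. Time both sides identically, because digestion activates p38 and JNK, reducing satellite cell survival and shifting your qPCR baseline.
3. Exclude dead, CD31-positive and CD45-positive cells. Try VCAM1 for satellite cells and PDGFRα for progenitors, checking rat reactivity.
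4. Sort 2,000 of each into lysis buffer and the remainder into medium, using a 100 µm nozzle.

Use one spare to titrate antibodies and confirm identity by Pax7 staining and adipogenic differentiation. Also compare viable yield with and without 10 µM SB202190 plus 2.5 µM SP600125 throughout isolation. These inhibitors partly protect mouse satellite cells, but are unproven for rats or your progenitors. Injure the second, if approved, to establish the shortest adequate digestion and yield from fibrotic muscle, which may need 60 to 90 minutes. If yields are low, use 96-well transwells rather than pooling animals.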